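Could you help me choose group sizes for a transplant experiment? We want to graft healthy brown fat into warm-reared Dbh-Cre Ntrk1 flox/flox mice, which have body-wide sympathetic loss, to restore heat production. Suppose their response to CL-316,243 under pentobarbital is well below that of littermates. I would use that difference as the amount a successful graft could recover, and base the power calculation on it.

That difference could badly overstate what a graft can fix. In this line, much of it depends on anesthesia, and the animals' own brown fat can test normal.

First repeat the challenge in awake mice, housed singly at 33 °C. After 90 minutes, give saline and then 1 mg/kg CL, averaging minutes 40–180 from the saline. Estimate the weight-adjusted gap within each sex, since most can disappear while some persists in males. Also test isolated brown adipocytes with CL. Proceed with grafting only if the cells are impaired, and calculate group sizes from the awake gap.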